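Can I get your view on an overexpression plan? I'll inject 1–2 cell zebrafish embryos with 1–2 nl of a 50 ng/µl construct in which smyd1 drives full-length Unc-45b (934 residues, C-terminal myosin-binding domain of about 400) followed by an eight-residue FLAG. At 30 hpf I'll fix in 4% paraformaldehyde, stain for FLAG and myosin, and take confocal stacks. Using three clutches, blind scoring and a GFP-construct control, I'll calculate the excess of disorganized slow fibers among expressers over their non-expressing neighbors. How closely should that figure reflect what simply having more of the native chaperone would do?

An expressing fiber differs from its neighbors in having extra Unc-45b, but also in carrying plasmid, transcribing a foreign construct and bearing a tag on the added protein. Stage, fixation and general injection damage are shared within an embryo and should largely cancel. Plasmid load and expression burden do not cancel between neighbors, but the GFP construct estimates them when scored in the same way. Slow fibers are mononucleate at this stage, so neighbors are a reasonably independent reference.

The tag is the difference that neither comparison removes. If FLAG disabled the adjacent myosin-binding domain, the protein might sequester Hsp90 or compete with native Unc-45b, and disorganization would then reflect lost activity. This would require eight hydrophilic residues at the very end to inactivate a domain of about 400 while leaving a stable competitor. That domain binds myosin through an extended armadillo-repeat surface, with no known reliance on a free terminal carboxylate or terminal targeting signal, and no native sequence has been removed. Substantial interference is therefore unlikely. Nor would a resemblance to loss of function imply it, because myosin assembly is sensitive to both too little and too much UNC-45.

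Dose also matters. The injection delivers 50–100 pg of DNA, which is inherited unevenly, and fibers scored as FLAG-positive will favor higher expression. Faint expressers counted as neighbors could shrink the difference slightly. These effects influence the percentage and the dose range it represents, but are unlikely to change its meaning.

The figure should thus be a good approximation of what extra native Unc-45b would do at comparable levels, once any excess in the GFP control is subtracted. The plan is sound as it stands, with the result describing strong mosaic overexpression in slow fibers at 30 hpf, which may exceed the effect of a modest increase.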